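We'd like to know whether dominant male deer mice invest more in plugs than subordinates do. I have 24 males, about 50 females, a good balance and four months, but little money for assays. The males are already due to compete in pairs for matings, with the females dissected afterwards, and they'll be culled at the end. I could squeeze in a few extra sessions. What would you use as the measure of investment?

I'd use the dry mass of the plug from a male's first ejaculation in a standardised solo mating, adjusted for body mass. That is worth your extra sessions, because in competitive trials plugs can be dislodged, even a cleanly separated piece might contain both males' material, and dominants may simply get more access.

1. Pilot recovery on two or three females, since deer mice ejaculate repeatedly and you need to recognise the first ejaculation reliably.
2. Establish rank from repeated encounters within pairs, independently of mating success.
3. Rest each male for a week, then give him one oestrous female. This uses 24 females, leaving about 26 for the pilot, failures and competitions.
4. Dissect immediately after ejaculation, weigh the plug wet, then dry it at 60 °C to constant mass. Ideally, the balance should read to 0.01 mg.
5. Cull after an equal rest and weigh the seminal vesicles with the coagulating glands, clamping before cutting to avoid leaks.

Analyse rank within pairs. With 12 pairs, you will only reliably detect large differences.

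If you can't fit in 24 sessions, make gland mass relative to body mass your main measure, checking it against whatever solo plugs you can get. It is free and available for every male, though it reflects capacity rather than what he transfers. Film the competitions either way, since males could invest through more ejaculations rather than larger plugs.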